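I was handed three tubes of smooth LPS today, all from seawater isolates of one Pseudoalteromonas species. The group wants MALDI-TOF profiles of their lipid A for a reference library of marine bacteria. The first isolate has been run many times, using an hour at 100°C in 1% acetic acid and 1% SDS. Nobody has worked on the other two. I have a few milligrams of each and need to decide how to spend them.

I cannot assume the newcomers will cleave like their relative, and spectra would hide any LPS left intact. I will digest a little of all three and see whether their ladders disappear on a silver-stained gel beside untreated material. If one persists, I will try 2% and then 4% of both acid and SDS, sampling hourly for four hours, and adopt the gentlest treatment that works for that isolate. I will then verify its spectrum on an independent preparation, using 1 M acetic acid at 100°C for 1.5 to 4 hours.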